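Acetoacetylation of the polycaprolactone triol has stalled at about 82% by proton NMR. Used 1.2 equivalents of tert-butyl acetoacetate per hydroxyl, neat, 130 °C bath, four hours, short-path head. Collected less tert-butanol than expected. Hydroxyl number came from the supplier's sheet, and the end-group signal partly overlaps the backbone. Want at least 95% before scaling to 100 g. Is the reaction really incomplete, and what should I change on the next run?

It may not be, since both the overlap and the supplier's hydroxyl number could mislead you, and tert-butanol readily freezes in the head. Add trichloroacetyl isocyanate to a dry NMR sample and integrate the new NH signal near 8.5 ppm. Do the same with the starting triol, using an internal standard, to get its true hydroxyl content.

If hydroxyl remains, poor alcohol removal is likeliest, followed by too little reagent. Dry the triol under vacuum at 80 °C, use 1.5 equivalents, and hold 130 °C internally with a gentle nitrogen sweep, an insulated head and a 30 °C condenser. Sample hourly until conversion levels off, then strip excess reagent under vacuum before the final NMR.

Your current batch should finish with another 0.5 equivalents and two more hours.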